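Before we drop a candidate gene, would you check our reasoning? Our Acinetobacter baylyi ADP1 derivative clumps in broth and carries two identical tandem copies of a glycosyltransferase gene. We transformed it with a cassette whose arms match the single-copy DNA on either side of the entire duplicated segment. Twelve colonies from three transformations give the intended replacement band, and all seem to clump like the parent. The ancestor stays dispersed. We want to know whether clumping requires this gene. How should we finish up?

Your homology arms flank the whole duplication, so the replacement removes both copies together. Unchanged phenotypes can mislead when a cassette can enter either of two identical copies, because every recovered clone may have spared the one that matters. Your construct has a single target and leaves neither copy behind. You can finish this as an ordinary deletion experiment.

1. Choose one colony from each transformation and streak it to purity. Three independent isolates guard against a stray mutation in any one clone.

2. Complete the routine verification. Amplify across each cassette boundary using a chromosomal primer beyond the homology arm, and sequence the products. Check that a primer pair inside the gene gives a product from the parent and none from the mutants, with an unrelated locus as a control for DNA quality.

3. Grow the three mutants, the clumping parent and the dispersed ancestor in the same medium, with matched inocula and shaking. Record growth, and assay them at the same stage.

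4. Put a number on clumping. Let each culture stand for a fixed time, then read the optical density near the surface. Read a thoroughly dispersed matching sample too. The settled fraction is one minus the surface reading divided by the dispersed reading.

5. Repeat on three separate days. Decide beforehand how large a reduction would matter, then report the difference between mutants and parent with its confidence interval. The ancestor shows what a loss of clumping looks like in this assay.

If the interval excludes a meaningful reduction, your reading is right, and clumping does not require this gene under these conditions. Freeze the verified strains, report the result, and move on to the other sequence differences between the clumping strain and its ancestor.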